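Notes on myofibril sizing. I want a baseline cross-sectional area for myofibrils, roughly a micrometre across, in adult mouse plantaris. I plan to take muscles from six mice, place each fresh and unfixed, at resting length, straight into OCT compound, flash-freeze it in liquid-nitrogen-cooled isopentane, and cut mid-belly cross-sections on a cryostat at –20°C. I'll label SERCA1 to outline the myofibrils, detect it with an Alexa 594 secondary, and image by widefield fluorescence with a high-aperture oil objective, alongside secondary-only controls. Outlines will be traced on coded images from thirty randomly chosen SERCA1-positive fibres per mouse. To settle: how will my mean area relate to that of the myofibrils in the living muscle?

I'll follow one myofibril from the muscle to the tracing. It starts as a protein lattice that is mostly water, wrapped in sarcoplasmic reticulum. Holding resting length preserves its width, but OCT doesn't penetrate the fibres, so that water has no cryoprotection.

On freezing, the water leaves the lattice to join growing ice crystals, which squeeze myofibrils together and displace the reticulum. Chilled isopentane is good enough for whole-fibre histology, where micrometre holes hardly matter. Here, though, a void just a few tenths of a micrometre wide is a substantial fraction of my object. Beyond a thin surface layer, a whole plantaris in OCT cools far too slowly to vitrify, so I'd expect crystals approaching or exceeding myofibril size.

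Next, the section thaws on the slide. The ice leaves gaps, and the unfixed lattice may partly rehydrate or contract as calcium escapes. Neither reliably restores the original geometry. SERCA1 then marks wherever the reticulum ended up, so a dark space ringed by signal could be one compressed myofibril, several pressed together, or an ice hole. Secondary-only controls won't distinguish these.

Finally, I trace boundaries blurred over roughly 0.3 micrometres. Moving the edge by just 0.05 micrometres changes the area by about 20%, and tracing only clear outlines leaves the worst-damaged profiles out.

So I wouldn't expect the mean to represent living myofibrils. Freezing will probably compress and distort the myofibrils themselves, while holes and merged outlines can inflate the traced areas, leaving no dependable correction factor or even net direction. I'd fix at resting length in 4% paraformaldehyde, infiltrate with graded sucrose, then freeze and cut colder, around −30°C. I'd use phalloidin to confirm that each outline is filled with myofibril, and report the result as a fixed-tissue area, allowing for some shrinkage.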